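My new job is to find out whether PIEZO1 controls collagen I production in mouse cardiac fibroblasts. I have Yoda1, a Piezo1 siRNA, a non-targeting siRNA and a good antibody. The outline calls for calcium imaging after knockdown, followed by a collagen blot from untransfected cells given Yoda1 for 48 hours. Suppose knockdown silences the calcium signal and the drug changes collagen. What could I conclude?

I could conclude only that Yoda1 changes collagen. Its slow effects often disappear with PIEZO1 loss, but in pooled knockout MDA-MB-468 breast cancer cells, late vimentin and E-cadherin changes partly persist with the calcium response gone. Findings vary between labs, so my fibroblasts need their own test.

PIEZO1 gets credit for whatever collagen response knockdown removes. Anything left stays unassigned, and I'd try validated null clones before calling it off-target. I'll run both siRNAs side by side, each with vehicle and our working Yoda1 dose, and blot collagen at 48 hours.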